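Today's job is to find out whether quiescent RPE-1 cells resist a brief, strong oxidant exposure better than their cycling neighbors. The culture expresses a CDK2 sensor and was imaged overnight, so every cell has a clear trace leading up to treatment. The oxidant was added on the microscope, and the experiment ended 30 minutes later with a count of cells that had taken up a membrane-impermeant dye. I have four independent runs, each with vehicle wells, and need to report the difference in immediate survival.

The standard analysis groups cells by their state before treatment, and its weakness is that the labels can go stale. Over a day or two of stress, many cycling cells may withdraw into quiescence and survive better, lifting their original group's survival and hiding protection. In that setting I would keep following CDK2 and separate the converters from the cells that continued cycling.

These runs lasted 30 minutes, however. Stress-induced entry into quiescence takes hours, and even recognizing a quiescent daughter requires watching for several hours after anaphase. No appreciable group of converters could have formed before the dye count, so the starting labels describe the cells throughout the exposure.

I'll go ahead with two groups. I'll assign each cell from its overnight trace, calculate the dye-negative fraction for each group in each run, and check the vehicle wells for baseline differences. Then I'll report the mean quiescent-minus-cycling difference with a confidence interval across the four runs. The conclusion will cover immediate survival only, since later deaths were not observed.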